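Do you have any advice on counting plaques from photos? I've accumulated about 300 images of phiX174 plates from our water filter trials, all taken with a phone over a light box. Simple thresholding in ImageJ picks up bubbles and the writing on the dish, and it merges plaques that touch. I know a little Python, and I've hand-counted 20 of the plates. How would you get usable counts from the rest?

I'd use ilastik, which is free and learns from examples you paint. First crop each image to the dish, exclude the rim and divide by a heavily blurred copy to even out the lighting. Then train its pixel classifier on five to ten varied plates, labeling plaque, lawn, bubble and ink. Texture and edge features usually separate these far better than brightness alone.

Export the probability maps and finish in scikit-image. Threshold the plaque probability at about 0.5, remove specks, and split touching plaques with a distance-transform watershed, setting the minimum seed spacing near one plaque radius. Save an outlined image with every count so you can flip through for mistakes.

Keep ten hand-counted plates out of all training and tuning, covering sparse to crowded. Agreement within about 10% is adequate, but check for undercounting on crowded plates, which would distort your log reductions. PhiX174 plaques are large, so use a higher dilution wherever they've run together, and check zero and very low counts by eye because one bubble matters there.

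If merging remains a problem, try Cellpose, fine-tuned on a few corrected images. If neither works within a day, correcting the automatic marks by hand in Fiji or napari is manageable for 280 plates. In future, label the dish's side and fix the phone in place.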